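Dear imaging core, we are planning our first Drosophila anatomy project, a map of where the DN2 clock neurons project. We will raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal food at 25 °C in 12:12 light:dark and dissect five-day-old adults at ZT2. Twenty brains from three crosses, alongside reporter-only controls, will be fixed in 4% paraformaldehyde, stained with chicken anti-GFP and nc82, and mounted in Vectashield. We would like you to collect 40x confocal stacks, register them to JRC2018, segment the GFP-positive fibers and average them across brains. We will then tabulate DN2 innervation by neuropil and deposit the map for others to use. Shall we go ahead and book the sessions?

Let's start with what makes a neuron green in these flies. It needs to activate the Clk promoter fragment while making too little GAL80 to block GAL4. DN2 cells can meet those conditions, but so might other clock neurons with little cry expression, or unrelated cells in which the fragment is active. Membrane GFP is also fairly stable, so some signal could reflect earlier expression. Nothing in that process guarantees DN2 identity.

Would our controls reveal extra cells? Reporter-only flies show GAL4-independent leak, and nc82 shows neuropil, but neither identifies the neurons being driven. We expect only about two DN2 cells per hemisphere, so even a few others could contribute much of the labeled arbor. Their fibers would recur across brains, survive averaging and enter the deposited map looking convincing.

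Other concerns seem smaller. Clock neuron terminals can remodel over the day, but a fixed ZT2 collection gives us a valid snapshot. Five-day-old adults are past metamorphic remodeling, and 25 °C is suitable for this expression system. Fixation and Vectashield mounting can distort the brain somewhat, but nc82 registration should absorb enough of that for a table by neuropil. A 40x objective is adequate at that scale too.

Conveniently, at ZT2 adult clock neurons should still contain nuclear PERIOD. We can therefore check identity without changing the collection time, using that staining together with cell position to distinguish DN2 from neighboring groups.

I would hold the full booking for one small pilot, staining a few brains of this genotype for GFP and PERIOD and accounting for every green cell body across the whole brain. If labeling is confined to DN2, or other cells' fibers are clearly separable, we can book the series. I am unsure how clean this driver will prove, but fairly confident that skipping the check risks publishing other neurons' projections as DN2 anatomy.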